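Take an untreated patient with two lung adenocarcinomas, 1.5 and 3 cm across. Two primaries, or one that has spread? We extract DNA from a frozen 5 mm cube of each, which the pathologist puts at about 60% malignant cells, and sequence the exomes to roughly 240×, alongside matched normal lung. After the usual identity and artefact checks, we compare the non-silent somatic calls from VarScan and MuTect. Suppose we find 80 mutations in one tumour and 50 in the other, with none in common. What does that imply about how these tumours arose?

My first worry is that a 5 mm cube is a small part of either tumour, so I might have missed what they share. But a metastasis inherits the mutations of its parent tumour's founding cell, and those are present throughout both lesions. Sampling one region loses later branches while keeping that trunk. To get no overlap from related tumours, essentially all 80 and all 50 mutations would have to postdate their separation. Untreated lung adenocarcinomas usually have a substantial trunk, so I would roughly expect dozens of shared calls. Deletions could erase a few, but hardly all of them across many chromosomes.

Next I ask whether the callers suit this material. They were developed for tumour and matched normal pairs, and rely on reasonably intact DNA, enough malignant cells and a normal largely free of tumour. Frozen tissue at 60% purity fits well. A clonal heterozygous mutation in a diploid region should appear in about 30% of reads, or roughly 70 of 240, and would remain obvious at half that purity. Tumour cells in the normal lung could cause shared mutations to be filtered out, but removing the entire trunk would take appreciable contamination, which is unlikely in uninvolved lung that has passed the usual checks.

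I conclude that these are almost certainly two independent primaries, arising from separate founding cells. They may share a cause, such as smoking or inherited susceptibility, but the result is strong evidence that neither seeded the other.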